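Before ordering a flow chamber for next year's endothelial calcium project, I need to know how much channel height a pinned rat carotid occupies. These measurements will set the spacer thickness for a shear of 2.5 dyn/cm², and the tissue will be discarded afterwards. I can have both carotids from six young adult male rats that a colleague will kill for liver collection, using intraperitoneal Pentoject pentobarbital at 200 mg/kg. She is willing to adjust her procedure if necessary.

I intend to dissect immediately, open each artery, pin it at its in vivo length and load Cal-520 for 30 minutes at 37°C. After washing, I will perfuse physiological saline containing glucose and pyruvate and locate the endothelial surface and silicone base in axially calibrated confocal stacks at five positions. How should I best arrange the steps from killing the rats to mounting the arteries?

The number I need is the height of the endothelial surface above the silicone, so the killing method matters only if it changes the wall's dimensions or my ability to find its surface. An intraperitoneal overdose puts concentrated, alkaline pentobarbital solution directly onto the abdominal organs, which would worry me if I were collecting mesenteric vessels. The carotids lie in the neck and receive only drug diluted in blood.

Could that exposure still matter? Barbiturates can relax smooth muscle and alter calcium signalling, but here Cal-520 only has to show me where the cells are, and a weaker signal would lie at the same height. Dissection, half an hour of loading and the wash will also remove much of the drug. Any lingering relaxation should have little effect, because the wall is nearly incompressible, and its thickness is largely fixed once pins set its length and width. Next year's calcium recordings will use other animals, so nothing given to these rats carries over.

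Sharing the animals may cost me a few minutes while the liver comes out. That is little time for an artery, which tolerates brief ischaemia well and owes much of its bulk to elastin and collagen. Loss of blood pressure is equally unimportant, since I will open the vessel anyway.

My own mounting has more influence. Stretching the sheet sideways thins it, while a fold lifts it off the base. At a given flow, shear varies with the inverse square of the gap, so a 5% error in the gap becomes roughly 10% in shear. However, I am already fixing the length and calibrating the axial scale, and five positions on each of twelve arteries will show how much the mounted height varies.

I am confident that my colleague can leave her procedure as it is. I will take both carotids into saline as soon as death is confirmed and she can give me access, then open, pin and load them as planned.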